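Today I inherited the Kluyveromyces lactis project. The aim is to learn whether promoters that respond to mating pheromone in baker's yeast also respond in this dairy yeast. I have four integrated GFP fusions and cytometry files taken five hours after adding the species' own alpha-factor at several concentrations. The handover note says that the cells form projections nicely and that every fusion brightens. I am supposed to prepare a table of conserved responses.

Those projections catch my attention, since the readout is fluorescence per cell. In sensitized Saccharomyces cerevisiae, shmooing comes with roughly three to four times more reporter even from constitutive promoters. That gain tracks dose and needs Ste12, so neither my concentration series nor a knockout would establish specific regulation. I don't know whether K. lactis behaves similarly, and I cannot borrow the number.

I need GFP under its own PGK1 promoter and a second housekeeping promoter, at the same locus, plus a strain without GFP. All will receive every dose alongside the fusions, and my gates must keep the pointed cells.

After subtracting autofluorescence for each condition, I will divide by linear side scatter and compare treated with untreated. If the housekeeping reporters don't settle near one, scatter is an inadequate correction here. I will also divide each fusion's raw fold change by the controls' raw fold change, carrying both errors.

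My table will show raw and corrected values. A response counts as conserved only if it survives correction and appears in the mRNA.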